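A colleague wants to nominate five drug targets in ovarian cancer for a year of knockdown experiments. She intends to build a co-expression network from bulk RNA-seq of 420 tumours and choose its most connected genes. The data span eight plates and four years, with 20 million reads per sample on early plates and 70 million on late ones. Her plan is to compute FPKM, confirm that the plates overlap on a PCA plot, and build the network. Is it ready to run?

The normalization needs changing first, because every hub depends on the correlations beneath it. Many genes' tumour counts are not proportional to total reads, so FPKM leaves or introduces trends that PCA can miss. Across periods this different in depth, the network will contain false edges and lack real ones.

She should average log raw counts by subtype within each plate, and declare same-subtype averages replicates across plates. Given these pseudo-replicates and control genes carrying little biology, RUV-III removes unwanted variation gene by gene. The five targets should come from the corrected network.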